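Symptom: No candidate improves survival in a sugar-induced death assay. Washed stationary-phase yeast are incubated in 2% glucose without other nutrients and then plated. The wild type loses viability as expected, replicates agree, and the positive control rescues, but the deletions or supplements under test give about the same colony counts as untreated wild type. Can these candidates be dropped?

Retest them first. Killing levels off near 10 mM glucose, but 2% (110 mM) is much harder to rescue and can hide about three logs of protection. Neither replicates nor a strong positive control will reveal this.

Titrate wild type from 0 to 110 mM, sampling closely up to 10 mM. Choose the lowest dose giving full killing, with counts above your detection limit. Test candidates there and at 110 mM, and compare log10(test survival / control survival) between doses with confidence intervals. Report rescue confined to low glucose as dose-dependent.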